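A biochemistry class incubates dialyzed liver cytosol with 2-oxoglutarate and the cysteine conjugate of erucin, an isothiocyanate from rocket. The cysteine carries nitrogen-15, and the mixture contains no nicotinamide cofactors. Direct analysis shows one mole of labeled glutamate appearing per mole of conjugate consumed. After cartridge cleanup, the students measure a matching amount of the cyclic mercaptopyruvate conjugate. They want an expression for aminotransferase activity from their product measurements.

Each transamination transfers one nitrogen to glutamate and releases one keto acid, which cyclizes. Counting rings would mislead if some arose during cleanup from a 4-amino analogue still holding the cysteine nitrogen. Here, glutamate already accounts for that nitrogen before cleanup, so each ring represents one transamination.

A blank-corrected concentration C in eluate volume V gives CV moles recovered. With fractional recovery R, the reaction made CV/R moles. For protein mass m and time t within the linear phase, specific activity is therefore CV/(Rmt), as usual.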